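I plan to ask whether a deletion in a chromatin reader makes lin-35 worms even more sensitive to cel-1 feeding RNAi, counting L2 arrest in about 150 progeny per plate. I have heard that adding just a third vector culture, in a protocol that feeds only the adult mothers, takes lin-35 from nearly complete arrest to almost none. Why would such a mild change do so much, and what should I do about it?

The drop is real, to about 5% arrest, but two things have changed. Dilution probably contributes, while the near-complete arrest apparently comes with feeding parents from L1. Undiluted food may barely cross a steep knockdown threshold, or the dose response may be shallow, with shorter, later feeding doing much of the work.

To tell these apart, run lin-35 on 100%, 67% and 25% cel-1 culture and vector alone, all with 24-hour adult feeding. Near-complete arrest at 100% with little at 67% indicates a steep curve, so adjust in fine steps between them. High arrest at both calls for wider dilution or shorter exposure. Low arrest even at 100% points to the schedule, provided that the same food gives near-complete arrest when parents eat it from L1. If both schedules fail, check the clone and plates.

The weak condition is useful either way, since roughly half of lin-35; hpl-2 or lin-35 lin-61 progeny still arrest. Start with the whole protocol, using OD600-matched cel-1 and vector cultures at 2:1 and 24-hour adult feeding at 20°C, and test your double beside both singles.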